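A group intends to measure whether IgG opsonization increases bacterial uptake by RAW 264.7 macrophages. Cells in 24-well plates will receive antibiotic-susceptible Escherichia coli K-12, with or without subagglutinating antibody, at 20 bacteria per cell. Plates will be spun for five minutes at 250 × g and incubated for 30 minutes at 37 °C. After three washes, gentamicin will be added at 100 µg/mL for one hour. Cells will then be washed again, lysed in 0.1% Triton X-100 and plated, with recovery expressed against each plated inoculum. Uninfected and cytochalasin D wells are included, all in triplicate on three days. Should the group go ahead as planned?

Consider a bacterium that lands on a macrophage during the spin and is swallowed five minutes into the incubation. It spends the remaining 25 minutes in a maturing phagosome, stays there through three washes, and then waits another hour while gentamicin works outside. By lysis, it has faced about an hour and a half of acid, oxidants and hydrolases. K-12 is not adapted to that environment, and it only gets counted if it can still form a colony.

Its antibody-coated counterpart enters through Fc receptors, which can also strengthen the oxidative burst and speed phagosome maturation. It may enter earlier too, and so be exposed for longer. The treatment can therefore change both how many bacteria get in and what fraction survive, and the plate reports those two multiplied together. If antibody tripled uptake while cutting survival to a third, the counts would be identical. That would take extra killing large enough to cancel the whole gain, though, and nothing here gives a reason to expect it. The direction matters too. Faster killing of coated bacteria would shrink an increase, so a higher count would still answer the group's question. This is an ordinary limit of counting live bacteria, and the short incubation helps contain it.

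Now consider a bacterium that sticks to the surface and is never swallowed, since that one could create a false increase. It must stay through three washes and then survive a full hour in 100 µg/mL gentamicin. For susceptible K-12, that is many times the inhibitory concentration, and survivors should be rare beside the number engulfed. The cytochalasin D wells will show whatever background remains.

Could the drug reach the swallowed bacteria through damaged membranes? K-12 is not cytotoxic, so a gentle spin at 20 bacteria per cell should leave the macrophages intact. Subagglutinating antibody limits clumping, plating each inoculum corrects for unequal input, and three days give independent comparisons.

The group should go ahead as planned.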